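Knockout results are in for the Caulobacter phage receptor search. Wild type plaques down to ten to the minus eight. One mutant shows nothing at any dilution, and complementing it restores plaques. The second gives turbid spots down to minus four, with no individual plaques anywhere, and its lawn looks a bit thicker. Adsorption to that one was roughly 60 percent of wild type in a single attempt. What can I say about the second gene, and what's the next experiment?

The second gene appears necessary for efficient plaquing, but you can't call it a receptor yet. Turbid spots without plaques may be killing without productive infection or replication that spreads too poorly to form plaques, and one adsorption result of 60 percent could be noise. My guess is an indirect envelope effect, such as extra capsule, which would fit the thicker lawn.

1. Complement it next, alongside an empty vector control, using lawns matched for density and growth phase. Restored plaques would tie the defect to that gene.
2. Run adsorption time courses in triplicate, with wild type, the first mutant and a cell-free control. Consistently slower binding supports a surface role.
3. Before calling the mutant resistant, infect in broth at low multiplicity, wash, and titre progeny on wild type from time zero to 24 hours. Normal binding without progeny indicates a later block, while a reproducible rise means it is still a host despite the missing plaques.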